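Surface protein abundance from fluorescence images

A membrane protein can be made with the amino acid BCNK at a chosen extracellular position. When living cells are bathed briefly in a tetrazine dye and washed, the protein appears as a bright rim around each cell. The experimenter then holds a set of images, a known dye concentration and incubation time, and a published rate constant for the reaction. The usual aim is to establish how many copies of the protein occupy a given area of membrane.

The customary approach calculates the labeled fraction as 1 − exp(−k[dye]t), but solution rate constants describe cell surfaces poorly. There, labeling surges for one to two minutes and then slows more than tenfold. Even an exposed site may end up only about 20% labeled, so assuming completion understates density roughly fivefold. Longer, warmer or more concentrated incubations bring diminishing returns, and dye above about 1.6 µM can damage cells.

The fraction must therefore be measured.

1. Add a cytoplasmic eGFP tag, and stain pre-chilled cells with 1.5 µM dye for five minutes on ice.
2. Unquench a dye sample with 500-fold excess BCNK for 30 minutes.
3. At the imaging settings, use fluorescence correlation spectroscopy to obtain B = count rate / particle number for dissolved dye and eGFP.
4. Record 15-40 cells by photon counting, below detector saturation, masking the membrane identically in both channels.
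5. Compute N = mean counts / (pixel dwell time × B), dividing the eGFP result by 0.8 for dark molecules. Efficiency is N(dye) / N(eGFP).

Reported yields are mixed, so verify the shortfall for each site, dye and cell type.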